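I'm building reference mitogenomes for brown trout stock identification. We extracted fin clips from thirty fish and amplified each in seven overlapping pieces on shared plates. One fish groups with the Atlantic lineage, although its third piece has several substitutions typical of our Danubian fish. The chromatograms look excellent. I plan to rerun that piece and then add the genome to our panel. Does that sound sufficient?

Patterns like this can arise when wells from different fish get exchanged, since trout mtDNA is inherited as a unit. Piece three is probably the misplaced one, but your fish could be Danubian with six misplaced Atlantic pieces. A matching rerun would then falsely reassure you.

Using the original fin extract, make and sequence new PCR products for all of piece three and at least one other piece that separates the lineages. If both read Atlantic, replace piece three. If both read Danubian, resequence everything. If they still conflict, investigate contamination or nuclear copies.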